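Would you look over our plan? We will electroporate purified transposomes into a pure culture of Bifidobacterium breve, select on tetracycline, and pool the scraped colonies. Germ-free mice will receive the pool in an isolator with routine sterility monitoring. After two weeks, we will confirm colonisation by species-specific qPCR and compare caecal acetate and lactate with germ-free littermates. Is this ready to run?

A whole-plate harvest going into an unoccupied gut makes me ask what else was alive during construction, since any survivor would have room to multiply. With conjugated libraries, the E. coli donor can come through antibiotic selection and withdrawal of the diaminopimelic acid it needs. Recipient qPCR misses it, so both inoculum and mice need testing before metabolites are attributed.

That problem requires a living donor. Your transposon arrives as purified DNA and protein, and B. breve is the only organism in the procedure. There is no donor to carry over or to test for, so go ahead with the qPCR and metabolite comparison as written.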